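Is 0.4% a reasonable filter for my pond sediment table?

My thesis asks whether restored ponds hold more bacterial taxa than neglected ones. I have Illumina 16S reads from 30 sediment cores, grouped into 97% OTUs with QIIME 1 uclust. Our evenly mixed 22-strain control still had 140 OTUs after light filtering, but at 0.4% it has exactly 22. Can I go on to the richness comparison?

Best answer: Not yet. Abundant control strains tolerate 0.4%, but much of a sediment's real diversity lies below it. Your sixfold excess calls for a different pipeline, because uclust can generate hundreds of false OTUs. Inspect the extras for missed chimeras (mosaics of control strains) and contamination (matches to other libraries), and rerun with UPARSE, mothur or a denoiser. Then start gently, dropping OTUs below 0.005% of all reads, and compare what the cores retain at neighbouring thresholds. Never tighten the filter merely to reach 22.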